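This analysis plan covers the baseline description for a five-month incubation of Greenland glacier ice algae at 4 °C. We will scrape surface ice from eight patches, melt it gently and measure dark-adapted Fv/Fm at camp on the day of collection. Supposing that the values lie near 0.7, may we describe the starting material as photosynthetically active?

Fv/Fm misleads in these communities after prolonged cold storage: at five months it stays around 0.5 without measurable photosystem II electron transport. Activity claims at that stage require a rapid light curve.

Our baseline concerns algae collected that same day. Fresh material with a ratio near 0.7 shows strong electron transport, so the ordinary interpretation holds.

We will dark-adapt each sample for at least 5 minutes, calculate Fv/Fm = (Fm − F0)/Fm from minimum and maximum fluorescence, and report the mean and spread across patches. Given the expected values, we will describe the starting material as active.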